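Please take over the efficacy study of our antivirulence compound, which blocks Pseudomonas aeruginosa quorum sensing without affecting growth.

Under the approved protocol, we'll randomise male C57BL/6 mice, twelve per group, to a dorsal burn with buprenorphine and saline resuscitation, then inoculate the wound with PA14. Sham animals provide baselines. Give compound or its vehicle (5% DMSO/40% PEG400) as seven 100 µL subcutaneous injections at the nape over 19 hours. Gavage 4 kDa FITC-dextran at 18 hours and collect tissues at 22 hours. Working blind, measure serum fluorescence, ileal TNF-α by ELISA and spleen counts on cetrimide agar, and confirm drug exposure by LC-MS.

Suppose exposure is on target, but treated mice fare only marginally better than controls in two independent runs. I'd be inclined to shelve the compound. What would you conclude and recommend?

Before reading this as a weak compound, I want to account for everything in the syringe. Seven injections deliver 700 µL, including 280 µL of PEG400 and 35 µL of DMSO. For a 25 g mouse, that is roughly 12 g/kg of PEG400 and 1.5 g/kg of DMSO within a day, in a solution roughly six times plasma osmolality or more. It would draw water into the injection site, then be absorbed and excreted largely through the kidneys, taking more water along. In a burned, infected animal, that could undermine resuscitation and worsen gut and kidney perfusion.

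This reaches every readout. Poor gut perfusion can increase leakage, ileal TNF-α and bacterial spread regardless of quorum sensing. FITC-dextran is also cleared by the kidneys, so its serum level at four hours reflects retention as well as gut passage. Giving both groups the same vehicle keeps the comparison fair, but it could add injury that the compound cannot prevent, shrinking the apparent benefit. DMSO might also dampen inflammation or bacterial virulence in controls. Sham animals cannot isolate these effects in infected burns, and a second run would simply reproduce them.

Other explanations seem weaker. LC-MS argues against failed delivery, although adequate exposure does not prove inhibition inside the wound. Cetrimide may undercount stressed bacteria, but probably similarly in both groups. Unchanged spleen counts alone would be unsurprising for a drug that spares growth, yet that would not explain the weak barrier and cytokine responses. The compound may truly be ineffective, but these runs cannot separate that from masking.

I would hold off shelving it and make two changes under an amended protocol. First, I would repeat with a near-isotonic, low-solvent formulation at matched exposure. Second, I would include burned, infected groups receiving saline or the original vehicle, to measure the vehicle's contribution. If benefit remains marginal, I would shelve it. I am fairly confident this solvent load risks distorting the result, but much less sure it conceals useful efficacy.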